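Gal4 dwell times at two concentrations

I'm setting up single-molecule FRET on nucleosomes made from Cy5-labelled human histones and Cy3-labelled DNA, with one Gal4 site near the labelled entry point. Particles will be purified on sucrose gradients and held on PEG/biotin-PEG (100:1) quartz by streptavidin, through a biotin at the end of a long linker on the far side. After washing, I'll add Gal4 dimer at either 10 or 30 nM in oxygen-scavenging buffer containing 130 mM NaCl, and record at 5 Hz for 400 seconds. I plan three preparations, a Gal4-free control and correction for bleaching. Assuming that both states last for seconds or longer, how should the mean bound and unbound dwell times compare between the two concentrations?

Gal4 binds when the DNA near the entry point transiently unwraps, and it then holds the nucleosome in a low-FRET state. Spontaneous unwrapping and rewrapping are much faster than your 200 ms frames, so the high-FRET dwell is the wait for a successful binding event. At these concentrations, its rate should be proportional to Gal4 concentration. Leaving the bound state is a first-order dissociation, which should not depend on free Gal4.

Could tethering distort this? The attachment is through a long linker on the far side, and PEG limits contact with the quartz, so the Gal4 site should remain accessible. Any modest effect on unwrapping would also apply at both concentrations, scaling both binding rates alike and cancelling in their ratio. Dwells of seconds or longer are well resolved at 5 Hz, and you are correcting for bleaching.

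The mean unbound dwell should therefore be about three times shorter at 30 nM than at 10 nM, while the mean bound dwell stays about the same.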